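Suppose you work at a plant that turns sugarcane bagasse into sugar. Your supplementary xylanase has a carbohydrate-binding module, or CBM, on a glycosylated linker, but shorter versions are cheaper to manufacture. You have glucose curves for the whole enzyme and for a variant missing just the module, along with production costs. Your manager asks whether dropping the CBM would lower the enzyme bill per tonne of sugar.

You will want to multiply dose by price and be done. But which short enzyme are you pricing? Yours still has its linker, and that remnant can hinder it on biomass even when it looks fine on pure xylan. If the remnant quadruples the required dose, you might reject an economical product without ever making it.

So make both short forms, with and without the linker, in the same host as the whole enzyme. Leave a few residues after the catalytic domain's final helix, because shaving closer can sacrifice stability. Measure melting temperatures and stay well beneath them.

Now titrate all three into fixed cellulases, spanning at least a hundredfold, and read off the molar doses that reach your target yield on time. The bare-domain dose over the whole-enzyme dose tells you what module and linker together buy. The bare domain wins only if it is cheaper per mole by more than that factor.

Experience with linkers varies among laboratories, so compare the two short forms yourself, at plant solids loading, where the CBM's advantage may also shrink.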